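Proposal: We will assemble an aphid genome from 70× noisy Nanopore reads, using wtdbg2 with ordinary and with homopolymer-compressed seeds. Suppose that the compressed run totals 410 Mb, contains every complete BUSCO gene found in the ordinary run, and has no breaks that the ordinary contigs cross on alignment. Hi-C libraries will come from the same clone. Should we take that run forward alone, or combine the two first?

Review: Dropping one of two differently built drafts gives me pause, since an overall winner can still fail where its rival succeeds. With these seed types, probably because they detect different overlaps, each run can hold genes and joins absent from the other. A merge can then be better than both, which BUSCO totals alone would never reveal.

That benefit requires the weaker draft to have something to contribute, however. Your scenario compares the actual genes and the actual breaks, and the ordinary run adds to neither. There is no evident gain to set against the risk of false joins.

Take the compressed run forward alone. Polish it, for instance with three Racon and three short-read Pilon rounds, purge haplotigs using your own coverage histogram, and scaffold with Hi-C.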